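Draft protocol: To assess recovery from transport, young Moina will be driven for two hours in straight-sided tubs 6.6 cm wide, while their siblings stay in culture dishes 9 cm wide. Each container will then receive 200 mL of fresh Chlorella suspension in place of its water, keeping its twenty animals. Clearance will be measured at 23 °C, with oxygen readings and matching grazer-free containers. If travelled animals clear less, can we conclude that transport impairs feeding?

Comments: The container used to deliver the treatment stays on as the measuring chamber, and it differs between groups. Animals respond to where they are as well as to what they have been through, so a difference in performance could reflect either. Blanks cannot separate the two, because both act through the animals.

In the tubs, the water will be about 5.8 cm deep, or 0.9 of its diameter. In the dishes it will be 3.1 cm, or 0.35. Over roughly that range, expect average swimming speed to drop by around a third, probably because the animals spend longer heading upward and rest more. Even a harmless journey would seem to have impaired feeding.

A higher depth-to-diameter ratio lowers Moina clearance by itself, despite equal volume, oxygen and control algal density. The loss cannot be calculated from swimming speed, so revise the design as follows.

1. After the journey, transfer both groups, with identical handling, into vessels 8.0 cm across, filled with 200 mL to 4.0 cm.
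2. Prepare about six grazed vessels and six grazer-free controls per group.
3. Keep animal size, animal number, starting food and intermittent mixing equal.
4. Calculate clearance against the controls, and assess transport only from these matched vessels.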